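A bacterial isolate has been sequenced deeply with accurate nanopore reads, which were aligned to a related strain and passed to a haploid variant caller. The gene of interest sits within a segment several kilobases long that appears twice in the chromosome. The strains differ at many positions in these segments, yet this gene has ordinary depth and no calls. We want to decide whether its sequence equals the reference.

Reads align where they score best, which in variant-dense repeats may be the wrong copy. Suppose a variant site retains n native reads and gains m foreign reads bearing the reference base. Its variant fraction is n/(n + m). Exchanging half the reads gives one half, which Clair3 may leave uncalled, while depth stays constant. Resolution therefore requires removing m. Inspect allele fractions, then rebuild each copy from reads anchored in unique flanks. Use that consensus to verify a Medaka rerun, whose benefit is only thinly documented. Until then, identity is unestablished.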